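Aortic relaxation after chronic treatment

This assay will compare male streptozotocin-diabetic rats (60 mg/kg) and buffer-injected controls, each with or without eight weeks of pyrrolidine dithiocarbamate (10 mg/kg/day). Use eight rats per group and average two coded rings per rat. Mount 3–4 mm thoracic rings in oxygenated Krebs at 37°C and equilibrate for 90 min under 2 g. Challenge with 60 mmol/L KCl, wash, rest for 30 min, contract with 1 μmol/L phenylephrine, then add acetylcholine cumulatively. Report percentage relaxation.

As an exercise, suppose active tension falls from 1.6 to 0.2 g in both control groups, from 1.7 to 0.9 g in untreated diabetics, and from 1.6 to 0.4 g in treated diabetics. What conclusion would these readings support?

Your readings work out to about 88% relaxation in both control groups, 47% in untreated diabetics and 75% in treated diabetics.

A fixed phenylephrine dose could distort that comparison, since a more strongly contracted ring has a larger denominator and can be harder to relax. Here, though, starting tensions are 1.6 and 1.7 g, only about 6% apart. The absolute relaxations tell the same story: 1.4 g in controls, 0.8 g in untreated diabetics and 1.2 g with treatment. Dividing 0.8 by 1.6 instead of 1.7 moves the result just three percentage points, against a treatment difference of 28. Unequal precontraction is much too small to explain this.

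The other question is where the improvement lies. Acetylcholine acts through the endothelium, but the response also needs smooth muscle that responds to nitric oxide. That responsiveness is usually largely preserved in streptozotocin-diabetic aorta, so an endothelial defect is the likelier reading. A nitroprusside curve would confirm the location if you need to claim it firmly.

These readings would support the conclusion that diabetes impairs endothelium-dependent relaxation to acetylcholine and that eight weeks of pyrrolidine dithiocarbamate partly protects it, removing roughly two thirds of the deficit without changing the response in healthy rats. They would not by themselves identify the mechanism of that protection.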